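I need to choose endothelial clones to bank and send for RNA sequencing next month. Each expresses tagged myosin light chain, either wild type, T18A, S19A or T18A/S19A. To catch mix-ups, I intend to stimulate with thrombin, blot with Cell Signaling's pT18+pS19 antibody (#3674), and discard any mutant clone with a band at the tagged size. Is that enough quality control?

That rule could throw away your good S19A clones. This antibody binds blotted S19A when only T18 is phosphorylated, so selecting blank lanes could favor clones that express poorly or respond weakly to thrombin. Your sequencing comparison would inherit that bias.

Confirm expression with a total light chain antibody, add a pS19 blot, and score the tagged band after about three minutes of stimulation.

| Clone | #3674 | pS19 |
|---|---|---|
| Wild type | Positive | Positive |
| S19A | Positive | Negative |
| T18A | Negative | Positive |
| T18A/S19A | Negative | Negative |

Include unstimulated and vector controls. For S19A candidates, run a Phos-tag blot beside wild type bearing the same tag, and check that the reactive species has one phosphate. Sequence the inserts before banking.

Do not overrule these scores because the antibody looks di-phospho-specific in parental lysates or stained cells. Specificity has to be shown for the particular mutant and technique. Also avoid setting an intensity cutoff for S19A. The evidence is limited to porcine aortic endothelial cells and does not predict how strong the band will be.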